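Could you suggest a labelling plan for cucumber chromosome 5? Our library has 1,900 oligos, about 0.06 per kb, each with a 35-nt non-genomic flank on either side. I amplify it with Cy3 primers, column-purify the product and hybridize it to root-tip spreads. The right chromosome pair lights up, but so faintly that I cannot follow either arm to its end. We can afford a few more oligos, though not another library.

Order four secondary oligos: both flank sequences and both reverse complements, each with Cy3 at both ends. Make them 33-mers, omitting the 2 nt beside the genomic segment. Both PCR strands bind the chromosome, so just two secondaries would leave half the flanks empty. Although the four can pair in solution, expect brighter painting than with two.

Premix them at 10 µM. Use about 1 µL each of premix and probe in 18–20 µL of hybridization mix, denature together, and incubate on denatured slides overnight at 37°C. You need no single-strand preparation.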